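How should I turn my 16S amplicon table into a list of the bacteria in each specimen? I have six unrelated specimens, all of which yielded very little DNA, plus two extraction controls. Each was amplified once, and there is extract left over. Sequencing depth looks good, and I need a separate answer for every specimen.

Begin by amplifying several aliquots of one control separately. Scarce reagent DNA, at a copy or less per tube, turns up haphazardly, so subtracting control taxa leaves false positives behind. If one contaminant consistently dominates the aliquots, find its abundance within each specimen. Anything higher is accepted, and anything below roughly 20% of that abundance is left out. Intermediate taxa count as likely, provided all controls lack them. Wherever a low-load specimen has no such dependable marker, repeat its PCR several times and believe only reproducible taxa that the controls do not account for.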